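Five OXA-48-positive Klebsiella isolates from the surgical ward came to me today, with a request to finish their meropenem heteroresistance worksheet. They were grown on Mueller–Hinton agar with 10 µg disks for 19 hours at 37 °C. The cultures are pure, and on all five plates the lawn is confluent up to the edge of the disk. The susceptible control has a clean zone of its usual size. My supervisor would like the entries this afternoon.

Growth reaches the disk on every test plate, so there is no zone in which to look for colonies. That decides how I score them.

An overnight reading misleads when an OXA-48-like producer leaves a clear zone. A few survivors may be sitting there, too slow to show by 20 hours, and I would call such a plate undetermined and incubate it to 40 hours with its control. Here the growth is already plain to see, and another day could not change the call.

The control's normal zone tells me that the disks were active, and the pure cultures give me no reason to blame a contaminant. Nineteen hours is also within the normal window for assigning a susceptibility category.

I will record each diameter as 6 mm, the width of the disk, and report all five as meropenem resistant, with no zone at 19 hours. OXA-48 status goes in its own column. I will not label them heteroresistant or screen-negative, since these plates support neither description. The worksheet can go out this afternoon.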